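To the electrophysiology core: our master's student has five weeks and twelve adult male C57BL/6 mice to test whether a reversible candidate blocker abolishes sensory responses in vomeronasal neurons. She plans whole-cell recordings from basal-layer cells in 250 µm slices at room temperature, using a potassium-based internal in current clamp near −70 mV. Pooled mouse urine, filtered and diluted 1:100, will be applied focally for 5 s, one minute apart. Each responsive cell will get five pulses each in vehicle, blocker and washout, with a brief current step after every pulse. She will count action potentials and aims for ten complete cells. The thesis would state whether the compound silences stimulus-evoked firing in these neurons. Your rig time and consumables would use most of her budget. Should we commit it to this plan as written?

I first need to know whether silence would be interpretable. Whole-cell dialysis and adaptation can both erase responses, but one-minute intervals are reasonable, and recovery on washout separates block from rundown. The current step shows whether the cell can still fire, so it catches a compound that simply stops spikes. Room temperature, a potassium internal and basal cells are all sensible for urine responses.

Yield is less certain. Only some cells will respond, and each must last for fifteen pulses plus solution changes, perhaps half an hour. Still, ten complete cells is fewer than one per mouse, with several slices from each. That seems tight but feasible.

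What about firing that persists? Urine supplies salts as well as ligands. If I assume a typical 200 to 300 mM potassium, the dilution adds 2 to 3 mM, which is appreciable against a usual bath level of 3 to 5 mM. These neurons have gigaohm input resistances and fire with a few picoamps, so direct depolarisation could produce spikes that bypass transduction and make a good blocker look incomplete. Yet 1:100 is a conventional dilution that normally activates only a subset of cells, and delivery at the dendritic tips dilutes it further before it reaches the somata. I would not predict that artefact, but it is cheap to exclude. Urea at this dilution adds little osmotic load.

The focal stream also displaces the bath. If the blocker is only in the bath, five seconds of drug-free stimulus could rinse a rapidly reversible compound off the very membrane being tested. The plan does not specify this, and it is easily prevented.

I am fairly confident that the design can answer her question, and I would commit the rig time. I would have her include the blocker in the urine solution during the drug phase, and give each responsive cell a potassium-matched, urine-free pulse, counting only cells that stay quiet to it.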